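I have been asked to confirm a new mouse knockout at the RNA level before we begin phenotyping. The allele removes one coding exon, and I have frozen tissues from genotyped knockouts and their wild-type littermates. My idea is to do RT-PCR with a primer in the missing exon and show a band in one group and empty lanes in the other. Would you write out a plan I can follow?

Begin at the computer, because a perfect knockout may not give empty lanes. Mammalian genomes carry spliced mRNAs that have been copied back into DNA. Your deletion leaves these retrocopies untouched, and a transcribed one with both primer sites can mimic the wild-type band. Junction primers, DNase and no-RT controls do not protect against its RNA.

First, use the mature mRNA sequence to look for intronless matches, even inside other genes. Try several assemblies, as the reference can miss copies, and treat each hit as possibly expressed whatever the databases say. If sequence resources are lacking, try intron-spanning primers on genomic DNA. A cDNA-sized product suggests a copy.

Second, line up the hits against your gene, untranslated regions included. Select an amplicon with a restriction site unique to the parent, or make primers that end on distinguishing bases at their 3' ends.

Third, run digested and undigested RT-PCR products from both genotypes side by side. This is the decisive gel. Wild-type tissue expressing gene and copy should show fragments plus an uncut band, while a null should show only the uncut band. The missing fragments are your evidence. Digest pure parental product as well to verify the enzyme, and bear in mind that parent–copy heteroduplexes may stay uncut.

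Fourth, sequence several clones of any knockout product, because one band can hide several sources. Real copy variants will match a genomic locus, unlike polymerase errors. If you recover the parent itself, investigate contamination, genotyping and the extent of the deletion.

Fifth, verify that the product depends on reverse transcriptase. Cap-dependent 5' RACE can show whether a copy has its own capped transcript.

Finally, amplify from exons on either side of the deletion to look for exon skipping. If no transcribed copy fits your primers, your original expectation of empty lanes holds.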